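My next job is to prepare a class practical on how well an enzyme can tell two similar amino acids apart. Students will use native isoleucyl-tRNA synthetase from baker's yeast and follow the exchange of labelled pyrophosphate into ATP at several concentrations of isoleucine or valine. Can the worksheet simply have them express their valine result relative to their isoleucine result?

Two rates reveal a substrate preference only if the catalyst is the same in both. I'd worry if valine were being tested on the editing aspartate-to-alanine mutant, since that change slows the yeast enzyme's steady-state isoleucine charging and I'd need a reference measured on the mutant itself.

Here every tube contains native enzyme, and exchange reports activation without any handover to tRNA. The ordinary isoleucine baseline is right. I'll have the students fit both saturation curves, normalise for enzyme concentration, and divide valine's kcat/Km by isoleucine's.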